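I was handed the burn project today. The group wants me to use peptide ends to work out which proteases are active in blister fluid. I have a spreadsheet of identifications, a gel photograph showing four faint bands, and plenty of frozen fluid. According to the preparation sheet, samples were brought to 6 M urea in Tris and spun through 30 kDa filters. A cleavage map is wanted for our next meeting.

My map can only include ends from peptides that reached the filtrate, and that sheet lists no surfactant or acid before the spin. Urea alone gives poor recovery, so four bands need not mean little proteolysis. The spreadsheet is no escape, since identifications suffer too. Peptides may be sticking to large proteins or the membrane, though that is unproven.

So I need to re-extract first. I'll take three 100 µL portions of one fluid, as smaller inputs cost identifications. Each gets 300 µL of freshly made 8 M urea in 10 mM Tris, pH 7.4. One stays plain, one includes RapiGest at 0.05% final, and one includes trifluoroacetic acid at 0.1%.

After half an hour at room temperature, they go onto buffer-rinsed 30 kDa regenerated cellulose filters for 30 minutes at 14,000 g. I'll follow with 100 µL of the corresponding buffer and combine each wash with its filtrate. Then I'll run about 22 µL of each beside 1 µL of unfiltered fluid on a 10–20% Tricine gel and stain with silver. If an additive brings out more bands, the old extraction was limiting.

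For sequencing, I'll mix 80 µL with 5 µL of 10% formic acid, clean it on StageTips and submit it for LC-MS/MS undigested. My search needs nonspecific cleavage, variable methionine oxidation and deamidation, and a 1% false discovery rate. Unique peptides will decide the buffer, since protein counts could look alike while cleavage coverage differs.

I'll also divide one preparation between two filters to see how repeatable the list is. I won't call any fragment missing without repeated preparations and injections. Support for this recipe is thin and says nothing about absolute recovery, so my own comparison matters.

I'll build the map after reprocessing the samples. For the meeting, the existing data get the caption "Recovered with urea alone."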